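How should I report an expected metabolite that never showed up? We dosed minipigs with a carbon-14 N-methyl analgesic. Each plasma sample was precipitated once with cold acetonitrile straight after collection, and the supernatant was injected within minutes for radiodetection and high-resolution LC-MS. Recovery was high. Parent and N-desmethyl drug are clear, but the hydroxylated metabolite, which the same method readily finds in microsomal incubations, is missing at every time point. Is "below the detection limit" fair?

Yes, that wording is fair. A missing hydroxylated metabolite deserves suspicion after repeated extraction, drying and reconstitution, which can turn it into the N-desmethyl compound while radioactivity recovery stays high. The remedy in that case is prompt LC-MS of fresh plasma after a single cold precipitation. Your samples were already handled that way, so there was no lengthy workup to erase the peak. Report the metabolite as below the detection limit at the sampled times, state that limit, and integrate the parent and N-desmethyl radioactive peaks as usual.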